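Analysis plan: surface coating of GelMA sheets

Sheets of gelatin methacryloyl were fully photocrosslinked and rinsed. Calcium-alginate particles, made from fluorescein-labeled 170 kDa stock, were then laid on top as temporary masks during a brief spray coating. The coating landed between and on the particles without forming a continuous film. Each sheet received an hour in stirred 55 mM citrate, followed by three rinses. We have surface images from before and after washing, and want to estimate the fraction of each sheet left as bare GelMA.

We will treat the citrate wash as adequate and divide uncoated area by total area for each sheet. Retention is a concern when GelMA is cured around alginate, because long chains must then escape through the network after losing their calcium. That design calls for shortening them first at 80 °C for three days. Our particles sat on previously cured sheets and dissolved straight into the bath, so no pretreatment is needed. Since reports on alginate removal are mixed, we will confirm background fluorescence in the existing images.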